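Dear colleague,

Whenever a test takes its time limit from quick responders, slow ones risk being recorded as failures.

Immunologists meet this when they follow the burst of oxidants from stimulated white cells. Half an hour captures the peak in pigs, but in horses the signal is still climbing, so output is underestimated. The reason is unknown, and may partly lie in the protocols.

Parasitologists meet it when they count Toxoplasma survivors by the bare patches left in a sheet of host cells. Certain mutants withstand a drug but grow so sluggishly in it that the standard week reveals none. Several more days bring them into view.

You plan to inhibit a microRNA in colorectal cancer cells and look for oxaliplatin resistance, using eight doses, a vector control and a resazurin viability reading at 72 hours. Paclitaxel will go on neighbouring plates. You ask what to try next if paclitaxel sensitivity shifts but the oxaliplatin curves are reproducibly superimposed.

Your two drugs get the same allowance of time, and what suffices for one process may cut another short. The horse's unfinished burst corresponds to unfinished killing in your controls. The parasite error is reversed, since there the living pass for dead, while here the dying could pass for living. Arrested cells can still reduce resazurin, so you might underestimate resistance and abandon a useful inhibitor.

With carboplatin, superimposed 72-hour curves can conceal a large resistance that appears at 120 hours, probably because sensitive cells die late. This rests on one ovarian line, and extending it to oxaliplatin is my inference. Still, neither reproducibility nor a paclitaxel shift shows that you waited long enough.

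Run both durations together, at least three times, with lower doses included and room for untreated cells to keep growing. Read an extra plate at dosing so that you can correct for unequal growth. If the curves still coincide, report no detectable effect at either duration; if they part, confirm it with a colony assay after washout.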